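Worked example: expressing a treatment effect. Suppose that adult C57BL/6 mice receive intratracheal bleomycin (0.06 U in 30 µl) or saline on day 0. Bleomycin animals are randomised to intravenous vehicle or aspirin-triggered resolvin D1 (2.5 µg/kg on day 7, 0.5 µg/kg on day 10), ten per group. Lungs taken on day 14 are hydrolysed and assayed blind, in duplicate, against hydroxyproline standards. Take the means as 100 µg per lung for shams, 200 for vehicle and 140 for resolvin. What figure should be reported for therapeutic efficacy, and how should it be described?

Let's follow the hydroxyproline from the mouse to the number. It is made when proline in new collagen is hydroxylated. Some of that collagen is degraded and its fragments leave the lung, while the rest joins the matrix already there. Hydrolysis releases hydroxyproline from old and new collagen alike, with a little from elastin, so we measure the net stock on day 14. Because we express it per lung, oedema and infiltrating cells cannot inflate the denominator, and a similar fractional loss during processing would cancel between groups.

Our first risk is counting normal structural collagen as disease. Shams carry 100 µg, which we would not want the drug to remove. The fall from 200 to 140 is 30% of the total, but even complete normalisation would score only 50% on that scale. Subtracting the sham value leaves an excess of 100 µg with vehicle and 40 µg with resolvin.

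Next we ask whether day 7 is so early that we are merely preventing the injury. For that, bleomycin would still have to be doing most of its damage a week after instillation. In fact, epithelial injury begins within the first days, and by day 7 inflammation is established and fibrogenesis is starting, so this is a legitimate post-injury treatment. Much of the excess collagen does arrive after day 7, however, and the treated lungs still sit above sham. Slower deposition could therefore explain the whole difference, and a claim of reversal would need a fall below levels measured when dosing began.

We report (200 − 140)/(200 − 100), a 60% reduction in bleomycin-induced excess lung hydroxyproline at day 14, with treatment begun on day 7. We give the three means alongside it, noting that this is 60 µg per lung, or 30% of the total. We describe it as attenuation of collagen accumulation by delayed treatment, without claiming regression of established fibrosis.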